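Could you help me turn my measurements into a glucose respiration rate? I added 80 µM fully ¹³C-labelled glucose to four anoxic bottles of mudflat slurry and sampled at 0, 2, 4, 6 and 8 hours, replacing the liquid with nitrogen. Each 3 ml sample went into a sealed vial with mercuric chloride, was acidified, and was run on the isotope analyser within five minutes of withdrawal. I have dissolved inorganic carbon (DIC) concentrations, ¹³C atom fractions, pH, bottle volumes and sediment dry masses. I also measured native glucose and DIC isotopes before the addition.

An ordinary regression of labelled carbon against time will serve you well.

The thing to consider with poisoned slurry is how long it waits. Mercuric chloride can leave some cells active, and during storage they may turn leftover labelled sugar into CO₂. Stored vials therefore need checking against substrate loss measured in paired frozen aliquots. Yours were read within five minutes, which is negligible beside an eight-hour incubation, so you can go straight to the calculation.

1. Calculate excess ¹³C for every sample as E = [DIC] × (sample ¹³C atom fraction − atom fraction before the addition). The time-zero values should lie close to zero.
2. Multiply E by the volume of water in the bottle at that sampling to obtain the amount of dissolved label.
3. Add the labelled CO₂ in the bottle headspace. Estimate it from pH and headspace volume, using carbonate constants and CO₂ solubility for your temperature and salinity.
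4. Add back the labelled DIC removed in earlier samples, which is the sum of each earlier E multiplied by the water volume withdrawn.
5. Plot this cumulative amount against time for each bottle and fit a line. If the curve flattens as glucose runs low, use the initial straight portion and state the interval.
6. Divide the slope by the labelled fraction of the glucose pool, which is 80/(80 + native glucose in µM). This allows for the unlabelled glucose respired alongside your tracer.
7. Divide by the sediment dry mass in the bottle, allowing for any solids withdrawn, so that the result refers to sediment and not to diluted slurry.

Report the mean and spread of the four bottle rates in µmol of glucose carbon per gram per hour. Mention the five-minute interval in your methods, and describe these as potential rates, since mixing and added sugar can both stimulate activity.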